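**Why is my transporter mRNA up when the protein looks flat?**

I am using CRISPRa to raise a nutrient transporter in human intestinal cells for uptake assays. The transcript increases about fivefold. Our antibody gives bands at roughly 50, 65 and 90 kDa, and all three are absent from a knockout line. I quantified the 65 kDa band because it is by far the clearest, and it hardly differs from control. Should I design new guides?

Measure the other two bands first. Your knockout shows that all three require the gene, but extra transcription may increase only some of them.

CB1 in mouse neurons illustrates this. After activation, the Immunogenes antibody can show a two- to fivefold gain in a weak ~45 kDa band with essentially none in the main ~33 kDa band. Labs do not all agree on that pattern, so test your transporter directly, without assuming that its heaviest or faintest band will respond.

Treat your existing samples as a pilot. Use a dilution series to find each band's linear range, since your clearest band might simply be saturated. Normalize each band to loading and divide by its own control average. If one responds, designate it as your readout, confirm it in independent cultures, and report all three by apparent mass.

Avoid adding them together. A band that makes up a tenth of the signal and triples lifts the total by only 20%. Finally, check with your uptake assay or another antibody before replacing the guides.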